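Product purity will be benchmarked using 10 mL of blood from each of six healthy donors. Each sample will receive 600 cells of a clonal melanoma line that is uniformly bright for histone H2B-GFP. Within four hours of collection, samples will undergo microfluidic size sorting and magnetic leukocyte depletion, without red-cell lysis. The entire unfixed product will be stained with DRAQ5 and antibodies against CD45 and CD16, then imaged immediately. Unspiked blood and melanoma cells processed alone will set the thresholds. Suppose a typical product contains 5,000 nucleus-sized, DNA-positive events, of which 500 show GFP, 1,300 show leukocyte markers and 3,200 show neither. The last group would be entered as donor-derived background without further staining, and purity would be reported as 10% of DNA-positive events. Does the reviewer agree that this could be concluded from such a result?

Nearly two thirds of the product carries no identifying marker, so the purity figure depends on whether many of those events could be melanoma cells that have lost their signal. The size of the spike largely settles this. Only 600 cells went in and 500 are accounted for, leaving about 100. Even if every one were hiding among the 3,200, they would make up about 3% of that group, and purity would rise only from 10% to 12%. Neither ordinary pipetting error nor cell division within four hours could supply thousands more.

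Could damaged tumour cells produce several unlabelled events each? Their fragments would generally be smaller than nuclei, and each missing cell would need to yield 32 of them. Moreover, H2B-GFP is bound in chromatin, so it stays with a nucleus even when the plasma membrane tears. The line is clonal and uniformly bright, there is no fixation to weaken fluorescence, and melanoma cells processed alone would reveal dimming from handling or DRAQ5.

The blood, by contrast, is an ample source. Ten millilitres contains some 40 to 100 million leukocytes, so 3,200 events amount to fewer than one in ten thousand. Bare nuclei and cells with little surface antigen are just the material likely to escape magnetic depletion and then stain poorly. Residual mature red cells lack nuclei and should not pass a nucleus-sized DNA gate, while any nucleated red cells would still belong to the donor. The unspiked samples already in the design will show directly whether this population arises without melanoma cells.

Further staining might establish which donor cell types are present, but the proposed label makes no claim about that, and the answer would change neither numerator nor denominator. Imaging the whole product avoids subsampling error, and retaining the unmarked events avoids the flattering 28% obtained by counting only identified cells.

The reviewer agrees, with high confidence. The group can be entered as donor-derived background without further staining, and purity reported as 10% of DNA-positive events.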